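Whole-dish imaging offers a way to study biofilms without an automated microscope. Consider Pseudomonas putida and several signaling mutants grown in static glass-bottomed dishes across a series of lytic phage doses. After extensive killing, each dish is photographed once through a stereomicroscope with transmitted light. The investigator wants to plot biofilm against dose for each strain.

Most people would first select everything darker than a blank dish and remove the specks. However, lysis can cause matrix-deficient cells to collect in broad aggregates that wild type lacks. These block light under any transmitted-light instrument, so a defective mutant may appear to match its parent.

Instead, prepare dishes of a matrix-null strain at every dose, including zero. Where matrices are redundant, this requires several synthesis deletions. Evidence for such aggregation is limited to a narrow setting, and these dishes show whether yours needs correction.

Segment all photographs alike, and compare object areas in infected null and wild-type dishes. Choose one ceiling that excludes the aggregates while preserving mature colonies. Sum inverted intensity in the remaining objects, and plot the aggregates separately.

On dishes withheld from calibration, the infected null should give almost no signal, and both merged and small genuine colonies should persist. Vary the ceiling slightly, and corroborate the strain ranking with a matrix stain. Where growth is confluent or the sizes overlap, rely on matrix labeling for the measurement itself.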